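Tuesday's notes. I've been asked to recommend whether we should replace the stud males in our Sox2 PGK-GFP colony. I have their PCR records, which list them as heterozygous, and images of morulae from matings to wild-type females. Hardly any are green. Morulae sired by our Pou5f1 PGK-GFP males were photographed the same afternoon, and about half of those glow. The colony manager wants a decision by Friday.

Normally I'd equate green fraction with transmission, but that assumes every carrier is visible. PGK onset can follow the host gene's strong zygotic expression, around eight cells for Pou5f1 and only in blastocysts for Sox2. Visible fraction equals transmission times detectability, so perfectly good Sox2 males could give dark morulae. I'll recommend keeping them while I rescore at about E4.5, expecting roughly half green. Since this timing rests on just two loci, I'll also genotype the imaged embryos individually before judging any male.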